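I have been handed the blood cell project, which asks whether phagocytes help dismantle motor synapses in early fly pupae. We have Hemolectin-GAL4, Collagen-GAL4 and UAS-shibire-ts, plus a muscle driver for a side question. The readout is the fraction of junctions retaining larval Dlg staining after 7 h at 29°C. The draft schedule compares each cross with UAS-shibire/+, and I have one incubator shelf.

What else could keep a junction intact? My experimental animals will differ from UAS-shibire/+ by everything they inherit from the driver stock. The glial driver repo-GAL4 can arrest half or more of junctions unaided, while UAS-only animals look almost normal. Phagocyte drivers can be much cleaner, but Hemolectin-GAL4 may have a background too. The evidence there is thin, so I need my own numbers.

That settles the shelf. The muscle question waits, and each blood cell driver gets crossed to the background strain on day one, beside its shibire cross and the UAS-only cross. If I leave those controls for later, I may never return to them.

I will rear everything at 18°C, shift white prepupae together, and score Dlg and HRP separately. For each driver, excess arrest equals the experimental proportion minus whichever control proportion is higher. I will resample whole pupae for the confidence interval.

A high baseline means backcrossing or replacing that driver, since extra dissections cannot create room for an effect. I also want both drivers to agree, with developmental landmarks on schedule.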